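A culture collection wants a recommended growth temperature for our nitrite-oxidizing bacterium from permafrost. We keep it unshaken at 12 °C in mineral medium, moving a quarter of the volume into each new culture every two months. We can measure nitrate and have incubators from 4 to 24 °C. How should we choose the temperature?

The collection will propagate it for many generations, while one of your bottles shows only two. A short trial can reward conditions whose harm emerges later, probably because injury builds across divisions. Your quickest first bottle could therefore point the curators to a temperature that slowly destroys the culture.

A cold-adapted ammonia oxidizer can behave this way, starting fastest where it can't persist at that rate and still slowing after two passages. For your nitrite oxidizer this is only a suspicion, which serial transfer should settle.

Set up triplicates 2–3 °C apart. Take the fastest, its neighbours and a 12 °C control through three or more passages, with identical dilution and nitrate concentration at transfer. Reserve about a year if you want the coldest rates too. Recommend the fastest temperature at which rate and yield hold level against the control.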